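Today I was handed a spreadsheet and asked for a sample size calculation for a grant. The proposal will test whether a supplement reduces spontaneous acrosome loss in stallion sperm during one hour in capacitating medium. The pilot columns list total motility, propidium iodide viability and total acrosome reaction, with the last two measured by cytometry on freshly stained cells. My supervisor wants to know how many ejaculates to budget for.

My calculation will inherit any bias in that baseline and variance. Under capacitating conditions, moving sperm bind together and disappear from the single-cell gate. The remainder is disproportionately dead, so total acrosome reaction reads high and viability can drop some 20–30 points. A supplement that merely slowed sperm could free live cells and look protective.

I will first compare viability with motility in the liveliest controls. If viability is clearly lower, I need a new pilot, because regating cannot resolve cells within clumps.

For that run, I will score motility, label with fixable viability dye for 30 minutes, and fix in 2% paraformaldehyde. Only then can I safely separate the cells by washing, applying 1% Triton X-100 for 10 minutes, washing again, and resuspending in Accumax. After 10 minutes with FITC-PSA at about 37.5 µg/mL, I will acquire and count PSA-dim sperm as reacted.

This preparation has had limited testing, so I will confirm that integrity now approaches or exceeds motility before estimating the sample size.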